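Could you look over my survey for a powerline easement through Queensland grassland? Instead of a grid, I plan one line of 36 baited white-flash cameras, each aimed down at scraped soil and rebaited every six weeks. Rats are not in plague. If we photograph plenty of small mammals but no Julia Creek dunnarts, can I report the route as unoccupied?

Most people would point to the other mammals as proof that the survey worked. Yet this setup photographs them readily while confirming Julia Creek dunnarts at something like a tenth of the nightly rate of freshly baited box traps.

That figure is local, and labs disagree, so alternate both devices somewhere the dunnart lives, with equally fresh bait. Divide its detections by working nights for each, and judge your blanks by those rates. Cameras keeping pace there would change my advice. Otherwise, survey the easement with box traps.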